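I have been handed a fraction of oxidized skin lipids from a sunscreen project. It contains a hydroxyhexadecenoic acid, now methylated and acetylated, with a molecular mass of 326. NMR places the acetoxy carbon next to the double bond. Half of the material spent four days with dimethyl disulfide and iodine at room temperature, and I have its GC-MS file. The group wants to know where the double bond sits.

My instinct is to extract m/z 420, the ester plus 94, but that would miss the main products. This acetate is allylic, so it mostly trades acetate for a methylthio group and keeps a double bond. Even after four days, I should expect around 60% allylic thioethers and only a quarter tris(methylthio) compounds.

So I will search first at 314, which is 12 below the ester, and then at 408, another 94 up. Sulfur can land at either end of the three-carbon allylic unit, probably through a cation, so one parent gives two thioethers.

Next I need the masses of the chain pieces flanking that unit, R and R′. One thioether cleaves to give 86 + R and the other 86 + R′. If the unit spans carbons 6 to 8, the pieces weigh 115 and 113, predicting 201 and 199. The tris compounds, possibly several stereoisomer peaks, would give 60 plus each piece, or 175 and 173.

I will step through each peak scan by scan and label overlaps as mixtures. A small, earlier peak with a matching spectrum is probably cis material. Proton NMR in CDCl3 should confirm trans thioethers through signals near 5.17 and 5.40 ppm coupled at 15 Hz, the sulfur-bearing methine near 2.99, and the S-methyl near 1.97.

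That still locates only the unit. I will hydrogenate some untreated material over Adams' catalyst before any hydrolysis, make sure it is acetylated and methylated, and place the oxygen from its alpha-cleavage ions. The original double bond joins the unit's other two carbons.

Would the free alcohol be easier? It gives mainly the normal bis(methylthio) adduct in a day, but hydrolysis in acetonitrile/HCl would destroy that and leave mostly thioethers again. These proportions rest on little evidence, so I will recheck them if I alter time, temperature or iodine.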